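A neuroscientist who sees alpha-synuclein staining disappear from nerve terminals naturally assumes that the protein has left. But where it is aggregating, an antibody against a distant site can show that much remains. The first site is possibly hidden by packing.

Vaccine researchers meet a firmer example. An abundant HIV envelope protein can stain feebly because one of its sugar chains blocks the antibody's approach, while antibodies against other regions bind well. A signal that depends on one site falls when that site is obstructed, just as it does when the site is absent.

Our plant users should keep this in mind for requests like the following.

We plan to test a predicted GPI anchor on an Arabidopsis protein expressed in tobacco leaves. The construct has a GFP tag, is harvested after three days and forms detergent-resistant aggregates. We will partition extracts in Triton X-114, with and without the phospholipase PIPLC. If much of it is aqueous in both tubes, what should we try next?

Here the single site is the lipid, and detergent does the detecting. Aggregates could obstruct it, leading you to reject a correct prediction. Aggregated prion mutants stay partly aqueous, probably for that reason, although for your protein this is only a suspicion. Changing antibodies will not settle it, because the sorting happens before the blot.

We recommend partitioning one aliquot natively and another after 45 minutes in 3 M guanidine. If the lipid was masked, denaturation should move the protein into detergent.

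Use that first separation to remove the guanidine as well, since merely diluting to about 0.5 M leaves PIPLC ineffective. Remove the aqueous layer, dilute the detergent layer twelvefold with 0.1% Triton X-114, and digest with and without enzyme. Look for loss from detergent. If a known PIPLC-sensitive protein also fails to shift, wash again and check the enzyme before ruling out an anchor.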